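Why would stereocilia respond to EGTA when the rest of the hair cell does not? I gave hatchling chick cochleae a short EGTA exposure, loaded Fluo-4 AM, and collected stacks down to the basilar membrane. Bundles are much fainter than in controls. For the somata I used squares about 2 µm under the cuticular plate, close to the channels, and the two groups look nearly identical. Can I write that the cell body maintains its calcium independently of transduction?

Your squares sit 2 µm under the cuticular plate, in a zone crowded with mitochondria and endocytic vesicles. These appear to accumulate Fluo-4 during AM loading, giving a grainy signal that persists without transduction. A flat reading there cannot establish that cytosolic calcium is stable.

You can settle this with your existing stacks, provided the somata are not saturated. Reslice them parallel to the cell axis and graph brightness from top to bottom for a handful of cells in each group. Redraw your regions between the halfway point and the inner edge of the basal pole, shifting the upper limit down for both groups if grains remain. Leave out extruding cells and splayed bundles, then express mean intensity relative to matched controls.

Distance from the channels is no obstacle, most likely because their closure hyperpolarizes the cell and shuts voltage-gated calcium channels lower down. Basal fluorescence should drop to something like half. Organelle trapping has not been directly proven, so look in your own graphs for an unchanged apical peak above a dimmer base.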